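Dear colleague,

People transfecting cultured cells naturally suppose that premixed plasmids work as a package. In fact, many cells expressing one fail to express all the others, and nobody knows why. A single marker therefore makes fully equipped cells seem less productive than they are. Whenever partial treatment passes for complete, its effect can look feeble. Now consider your project.

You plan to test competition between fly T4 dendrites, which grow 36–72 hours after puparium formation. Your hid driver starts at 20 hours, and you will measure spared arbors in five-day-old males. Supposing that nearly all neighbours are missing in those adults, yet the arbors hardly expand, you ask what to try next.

Notice that one observation is standing surety for another, which leaves room for unaffected cells to preserve normal behaviour unseen. Your adult count is that single marker, and it cannot certify an empty field during growth. Neighbours probably keep providing contact cues until cleared, so you might abandon competition as an explanation when it is real.

Your gap, unlike the plasmids', closes with time, so an earlier start can help. Hid removal can take days: expect roughly half the membrane signal to survive two days after onset, even with 95% adult loss. Try a driver starting near puparium formation alongside yours. Coexpress membrane GFP, and measure loss relative to stage-matched controls at 36, 54 and 72 hours. Check that the neuropil still forms properly, then repeat with whichever driver empties that window best.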